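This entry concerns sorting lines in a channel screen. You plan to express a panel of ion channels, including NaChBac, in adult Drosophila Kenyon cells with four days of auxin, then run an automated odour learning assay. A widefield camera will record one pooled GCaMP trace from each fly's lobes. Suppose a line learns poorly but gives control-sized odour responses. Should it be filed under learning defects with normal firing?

Possible cause: The cells may have lost much of their spiking. NaChBac does this to Kenyon cells after four adult days, impairing learning while axonal and dendritic calcium responses appear normal. The same mismatch is not established for the other channels, so check each line individually.

Test: Patch somata in whole-cell mode in living flies at the assay's four-day time point, including channel-free controls given the same auxin. Set the holding potential around −60 mV and step from −40 to +100 pA, using 10 pA increments of one second each. Compare the numbers of fast, narrow spikes per step. Confirm these small events by inspection and reject slow plateaus.

Without a patch rig: Use optics that resolve the cell bodies, and pool ΔF/F over several odours and every soma, including inactive ones. A reduced mean flags a deficit. An ordinary or high mean does not clear the line, as synaptic input and spike-independent calcium entry also contribute.

Action: File the line under unknown excitability, and reassign it when its spikes have been counted.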